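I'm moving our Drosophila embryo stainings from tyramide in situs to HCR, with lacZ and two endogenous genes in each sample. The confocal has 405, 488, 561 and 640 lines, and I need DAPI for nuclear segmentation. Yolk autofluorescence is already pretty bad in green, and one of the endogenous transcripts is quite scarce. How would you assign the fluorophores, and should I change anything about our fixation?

I'd put the scarce transcript in Alexa 647, where autofluorescence is lowest, the other endogenous gene in Alexa 546, and lacZ in Alexa 488, leaving 405 for DAPI. Reporter transcripts are usually abundant enough to beat the yolk. If your lacZ line is weak, or is what you need to quantify, swap it with the stronger endogenous gene. Give each target its own amplifier, such as B1, B2 and B3.

Your fixation will probably transfer unchanged. A good default is to dechorionate, shake for 20 to 25 minutes in fresh 4% formaldehyde with an equal volume of heptane, devitellinize in methanol and store at minus 20°C. Avoid glutaraldehyde and prolonged fixation, which raise autofluorescence, and drop the peroxide quench. I'd start without proteinase K in early embryos, adding a light digestion and postfix only if penetration is poor.

HCR is often dimmer than tyramide, so order 30 to 40 probe pairs for the scarce transcript if its length allows, and about 20 for the others. Hybridize overnight at 37°C with 4 nM probe, raising the scarce one to 16 to 20 nM. Heat each hairpin separately at 95°C for 90 seconds, cool for 30 minutes in the dark, then amplify overnight at room temperature with 60 nM of each.

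Image sequentially and narrow the green detection window to roughly 500 to 535 nm. At blastoderm stages, stop the stack just beneath the nuclei to exclude most of the yolk. Collect far red first, since Alexa 647 bleaches readily.

In the first run, include hairpins without probes to measure background, and embryos without the reporter to check lacZ specificity. Use a stage where you know the scarce gene's pattern. If it remains faint, try more line averaging and more probe pairs, then fall back on tyramide for that gene alone.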